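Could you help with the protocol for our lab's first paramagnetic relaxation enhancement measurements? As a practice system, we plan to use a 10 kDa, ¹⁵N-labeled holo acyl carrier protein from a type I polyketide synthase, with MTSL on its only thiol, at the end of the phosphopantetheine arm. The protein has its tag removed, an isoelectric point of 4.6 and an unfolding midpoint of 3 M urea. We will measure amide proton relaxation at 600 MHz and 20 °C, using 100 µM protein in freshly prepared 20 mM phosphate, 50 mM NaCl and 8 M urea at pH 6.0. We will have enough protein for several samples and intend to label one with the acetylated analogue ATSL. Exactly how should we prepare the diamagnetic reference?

The reference should match the MTSL sample in everything except the unpaired electron, so the main question is whether ATSL changes anything else.

In a folded carrier protein it might, because the arm and its cargo can contact the protein, and the two labels could bind differently. However, 8 M urea is far above your 3 M midpoint, so no folded binding site should survive. Any transient contacts should be similar for such similar labels.

Separate samples could also age differently through carbamylation, but cyanate forms slowly in fresh urea at pH 6.0 and 20 °C. Intermolecular relaxation would escape subtraction, but should be negligible for an unfolded, negatively charged protein at 100 µM. Reducing MTSL with ascorbate would save protein, but you have enough, and ATSL avoids adding anything to the sample.

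Your planned ATSL reference is therefore the right choice.

Reduce one batch of protein with 5 mM DTT for an hour, then desalt thoroughly into reductant-free phosphate buffer near pH 7. Split it immediately, adding a tenfold molar excess of MTSL to one half and ATSL to the other, from equally concentrated acetonitrile stocks. Incubate both overnight at 4 °C in the dark, and confirm complete labeling by intact mass.

Remove free label by exchanging both into the same fresh batch of your urea buffer, adjusted to pH 6.0 after the urea has dissolved and containing your lock D₂O. Bring each to 100 µM. Keep reductants out from here on, since they can cleave either label's disulfide.

Measure both at 20 °C with identical pulse sequences and delays, then subtract the ATSL amide proton transverse relaxation rate from the MTSL rate for each residue.

I am confident this will give you a sound reference. Expect nearly superimposable peak positions, with the strongest enhancements around the serine carrying the arm and generally weaker ones farther along the chain.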